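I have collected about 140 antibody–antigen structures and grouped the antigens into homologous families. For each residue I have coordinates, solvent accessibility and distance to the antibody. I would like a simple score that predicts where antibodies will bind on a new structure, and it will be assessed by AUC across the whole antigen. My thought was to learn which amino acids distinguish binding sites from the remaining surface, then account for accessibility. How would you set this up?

Use every non-epitope residue as your background, including those in the core. Much of what a spatially summed propensity detects is whether a region has the composition of a surface or an interior, and whole-antigen AUC rewards that. Epitopes differ far less from the remaining surface. Filtering at 10% relative accessibility can cost several hundredths of AUC, and a separate exposure term will not win it all back.

Split your folds by homology, and do all fitting within the training portion.

1. Label residues within 4 Å of the antibody as epitope. Down-weight redundant sequences, add pseudocounts, and calculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.

2. Remove the antibody and use the antigen's biological assembly for all geometry, so that subunit interfaces do not appear open.

3. Around each residue, form S = Σ(1 − 0.8d/k)L over residues whose Cα distance d is at most k. Search k from 4 to 28 Å, expecting a wide optimum near 22 Å. Skip smoothing along the sequence.

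4. Define exposure E as minus the neighbour count in the half-sphere facing the side chain, and tune α in (1 − α)S + αE. Judge alternative exposure measures by the combined score, since one that is weak alone may complement S best. Expect only about 0.01 extra AUC.

5. When scoring a complex, drop that antigen's other known epitopes from the negatives.

6. Evaluate S, E and the combination on the same folds. Compute AUC per antigen, average within families, and pair comparisons by family. Accept a surface-filtered table only if it wins here. Examine confident false positives for missing subunits, glycans or membrane.

Your table will partly describe surfaces, so avoid presenting it as pure antibody preference. Should you later rank exposed residues alone, the better background is an open question, which you can test using surface-only AUC.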